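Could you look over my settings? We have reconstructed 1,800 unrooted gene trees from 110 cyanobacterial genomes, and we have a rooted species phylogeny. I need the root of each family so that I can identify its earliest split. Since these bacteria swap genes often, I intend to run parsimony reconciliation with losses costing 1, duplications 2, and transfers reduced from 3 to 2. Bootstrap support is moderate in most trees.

Move the transfer cost up to 5, keeping loss at 1 and duplication at 2. Cheap transfers worsen rooting even when exchange really is frequent, possibly because wrong roots become easy to explain, though that reason is untested.

Then decide where reconciliation deserves your trust.

1. Obtain minimal ancestor deviation (MAD) roots. For each leaf pair i, j with ancestor a under a candidate root, calculate 2d(a,i)/d(i,j) − 1 from path lengths d. The candidate with the lowest root mean square wins.
2. Reconcile the resulting trees and count transfers per leaf.
3. Given your moderate support, accept 1/2/5 roots only up to about 0.05 transfers per leaf. Keep MAD elsewhere, because topological errors mislead even tuned parsimony and abundant transfer sends its roots tipward.
4. For widespread families, divide the smaller root clade's leaf count by the larger's. Values should resemble the species tree's if transfers seldom cross its deepest split. Much smaller values suggest misplaced roots.

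That check is indirect, and MAD becomes less reliable as lineages depart from a clock.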